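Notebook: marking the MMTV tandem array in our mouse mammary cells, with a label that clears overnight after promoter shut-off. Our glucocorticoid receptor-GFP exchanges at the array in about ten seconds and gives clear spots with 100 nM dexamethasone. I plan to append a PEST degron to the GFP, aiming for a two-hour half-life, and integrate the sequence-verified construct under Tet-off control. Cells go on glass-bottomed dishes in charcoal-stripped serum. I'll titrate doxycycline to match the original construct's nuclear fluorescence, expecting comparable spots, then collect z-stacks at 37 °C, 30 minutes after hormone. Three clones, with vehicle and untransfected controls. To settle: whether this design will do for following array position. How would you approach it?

A degron could weaken the spot if receptors were destroyed while bound, but the timescales are far apart. A two-hour half-life is about 700 times the ten-second exchange time, so only around 0.1% of binding visits would end in degradation. The array is continually replenished from the nuclear pool. Even without new synthesis, that pool would fall by only about 16% in the 30 minutes after hormone, or somewhat more if dexamethasone accelerates turnover.

GFP maturation competes more closely with degradation. Assuming a maturation half-time of roughly 20 to 60 minutes, about 65 to 85% of the short-lived fusion would be fluorescent, against 90% or more for a stable version. Matching nuclear fluorescence therefore means carrying perhaps 10 to 40% more tagged receptor. Dark molecules could dilute the signal if binding sites were saturated, but the loss would be about 30% at worst on these estimates. An already clear spot should remain easy to locate, and the aim is position rather than occupancy.

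Supply is another possible limit, because the shorter-lived protein may need roughly five to ten times more synthesis to reach the same brightness. Tet-off expression usually spans a wide range, and the planned titration across three clones will directly reveal any shortfall. Dexamethasone at 100 nM is well above the receptor's low-nanomolar dissociation constant, and the medium holds far more hormone than the extra receptor could bind.

Clearance also looks feasible. Sixteen hours represents eight protein half-lives, leaving about 0.4% if synthesis stopped immediately. A transcript half-life of a few hours would raise this to several percent, probably still too little for a visible spot.

I would go ahead as planned and am reasonably confident that the design will serve for following array position. Slightly lower contrast is possible, but is unlikely to compromise localisation.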